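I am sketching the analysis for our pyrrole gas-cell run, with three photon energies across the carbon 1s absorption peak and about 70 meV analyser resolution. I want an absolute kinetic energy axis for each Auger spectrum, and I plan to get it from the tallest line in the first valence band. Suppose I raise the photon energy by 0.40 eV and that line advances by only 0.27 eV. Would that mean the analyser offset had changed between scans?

I couldn't conclude that, because I might be following two different vibrational peaks. The origin dominates this band in direct photoionisation, but on pyrrole's carbon resonance it becomes unidentifiable at resolution like mine. If I corrected for a drift that was really a change of peak, I would push that whole spectrum 0.13 eV too high.

So I need a fourth spectrum, several eV below the resonance, with the same slits and pass energy. I'll convert all four to binding energy with calibrated photon energies and stack them without sliding anything. An offset change would carry both valence bands along together, whereas reshaping alters their profiles.

Wherever I can still securely pick out the origin, I'll keep it. Elsewhere my first candidate is the second band's peak at 9.2 eV, since that envelope varies much less. Provided it stays measurable and steady, I'll add (hν − its direct binding energy) − its measured kinetic energy to the axis, carrying any wander and the reference precision as uncertainty.

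I'm adding the fourth scan to the schedule, with a calibrant gas as my fallback.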